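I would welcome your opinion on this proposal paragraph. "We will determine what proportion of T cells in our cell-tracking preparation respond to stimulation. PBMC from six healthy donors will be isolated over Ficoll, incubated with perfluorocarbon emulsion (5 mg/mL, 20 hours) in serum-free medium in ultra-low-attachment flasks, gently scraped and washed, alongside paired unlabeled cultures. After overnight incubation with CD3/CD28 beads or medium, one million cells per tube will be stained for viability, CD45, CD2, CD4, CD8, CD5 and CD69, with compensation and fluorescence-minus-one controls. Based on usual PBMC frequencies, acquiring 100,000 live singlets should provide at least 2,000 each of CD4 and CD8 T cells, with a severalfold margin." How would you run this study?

The arithmetic is a useful starting point. If our 100,000 events are PBMC, we expect roughly 30,000 CD4 and 15,000 CD8 T cells, which is ample. But that assumes the things we count are cells.

We are adding a great many perfluorocarbon droplets. They are denser than medium, so they can pellet with cells during washing, and they scatter light. Single droplets may fall below threshold, but aggregates formed over 20 hours may not. Because they take up little viability dye, they can pass as live singlets, as can free stimulation beads. We could therefore reach 100,000 events with few lymphocytes recorded, especially in labeled samples. CD45 is already in the panel, but gating on it afterwards cannot recover cells we never acquired.

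The beads also physically hold the T cells they stimulate. A magnet would remove attached cells, while leaving conjugates intact can push them outside our scatter and singlet gates. Either way, we risk preferentially losing responders and underestimating their proportion.

Other worries carry less weight. Beads mask and downregulate CD3, but CD2 and CD5 let us identify T cells without it. Serum-free culture and scraping may stress cells, but the unlabeled cultures share that handling. Monocytes will probably take up most of the emulsion, and any resulting effect on T cells belongs to the preparation we want to test. Overnight CD69 is a reasonable measure of early activation.

I would run the study with two changes. First, we stop acquisition on at least 2,000 each of live, CD45-positive CD4 and CD8 T cells, using emulsion-only and bead-only tubes to place that gate. Second, we dissociate conjugates by pipetting before removing the beads, checking the bead fraction for retained cells. I am fairly confident this protects the measurement, though how much emulsion will carry over is uncertain.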